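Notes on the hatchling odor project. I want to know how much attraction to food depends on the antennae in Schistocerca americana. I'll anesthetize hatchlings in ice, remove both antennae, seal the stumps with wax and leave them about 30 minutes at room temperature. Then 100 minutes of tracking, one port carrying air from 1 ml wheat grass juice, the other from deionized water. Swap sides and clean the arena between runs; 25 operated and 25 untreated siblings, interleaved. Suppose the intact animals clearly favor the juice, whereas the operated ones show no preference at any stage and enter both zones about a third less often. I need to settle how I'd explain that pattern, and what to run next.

Let's list what the operated animals get besides losing their antennae: ice, wounds and wax. Their untreated siblings get none of these.

Chilling temporarily disrupts nerve and muscle function, and meltwater can wet the spiracles. But such small animals rewarm within minutes, and we would expect a lingering effect to ease over the run. To explain our result, it would have to abolish preference for over two hours while leaving about two thirds of zone entries intact. That seems unlikely, although it could contribute to lower activity.

Wax and wounding could have longer effects. Hot wax can injure a tiny head, stray wax can cover eyes or palps, and bleeding can weaken a hatchling. Still, a merely sluggish animal that could smell should favor the juice on the visits it does make. We see no such bias.

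The antennae also sense touch, airflow and humidity, so removing them could reduce visits to both moist ports. Because both streams pass over water or watery juice, humidity is a poor explanation for the intact animals' preference.

Our likeliest reading is that attraction to juice odor in this assay depends largely on the antennae, with the palps insufficient to sustain it. We can't yet assign the drop in entries to sensory loss or surgery. Next we should run chilled shams with a small wound and wax beside intact antennae, plus animals with one antenna removed, scoring walking speed separately from preference. We expect both groups to retain a preference. If the shams lose it, we need gentler surgery and longer recovery before crediting the antennae.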